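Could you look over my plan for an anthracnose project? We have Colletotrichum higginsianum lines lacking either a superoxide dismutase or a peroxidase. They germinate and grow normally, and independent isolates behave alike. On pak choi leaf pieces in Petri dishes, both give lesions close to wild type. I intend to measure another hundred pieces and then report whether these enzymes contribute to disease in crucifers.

Spend that effort on more hosts. Extra pieces would sharpen an answer that applies only to cut pak choi. Botrytis detoxification mutants can look nearly healthy on detached tomato while struggling on attached leaves of other species. The evidence is limited and may not transfer to your fungus, so start with a pilot that includes cut and attached pak choi.

Then infect intact pak choi, radish and Arabidopsis alongside your usual pieces, using every strain on the same day and at the same germination stage. Aim for three runs of five plants per host, with three or more sites per strain on each plant. Choose the scoring time from the pilot.

Record how often lesions form, and scale their areas to wild type for that host and run. Test the strain × host interaction in a model containing both main effects, plant and run. If supported, present hosts individually.

Finally, use Arabidopsis with impaired RBOHD activation. Calculate (mutant/wild type on that line) / (mutant/wild type on normal plants), with a confidence interval. Exceeding one suggests that host oxidants restrain the mutant preferentially.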